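Calcium indicators let researchers measure how strongly neurons respond to a visual stimulus. My reading warns that a newer, faster one can give smaller peaks, probably in part because its signal builds up less across spikes. Anyone keeping the old amplitude norms will find deficits in healthy animals.

Helix predictors for membrane proteins carry a similar trap. Their accuracy is rated on varied sequences, yet some fail far more often within a particular family, for reasons not established. In each case, a yardstick silently assumes that new material resembles the old.

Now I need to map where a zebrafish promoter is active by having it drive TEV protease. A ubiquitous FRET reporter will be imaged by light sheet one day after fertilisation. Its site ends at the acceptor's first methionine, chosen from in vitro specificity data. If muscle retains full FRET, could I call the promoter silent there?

My yardstick is the specificity data, and the new material is a folded fusion inside an embryo. Like the old amplitude norms, it may lead me to expect a bigger response than a working system gives. And just as one family may repeat a predictor's weakness, every cell repeats my junction, so agreement among embryos wouldn't reassure me. I could label active tissue silent.

In cultured mammalian cells, most of a site adjacent to a folded domain can escape overnight cleavage, probably through hindered access. Methionine after the cut can make cleavage barely detectable. I can only suspect this in fish.

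I'll keep glycine in that position and put roughly ten charged spacer residues ahead of the acceptor. Then I'll test both reporters with the same modest dose of injected protease mRNA. A usable reporter should lose nearly all its FRET in muscle while retaining acceptor fluorescence.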